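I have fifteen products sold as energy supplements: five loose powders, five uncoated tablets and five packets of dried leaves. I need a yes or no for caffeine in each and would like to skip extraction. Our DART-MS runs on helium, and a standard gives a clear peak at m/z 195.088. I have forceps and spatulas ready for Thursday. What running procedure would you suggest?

A quick run from forceps or a spatula could label a caffeine-free product positive. Powder blows into the inlet, and bare leaves and tablets can also scorch and shed, so one product's signal lingers into the next.

Enclose all three types in paper, which holds particles back but passes desorbed caffeine. With gloves on, fold a 7 cm cellulose filter disc twice into a cone. Load its tip with 20 mg of powder, one tablet or 10 mg of leaf, and clamp it shut without glue or staples. Centre the tip on the gas axis in a 3 cm gap between source and inlet, keeping the holder outside the stream.

Acquire for 30 seconds in positive mode at 3 L/min. Start powders at 200 °C and tablets at 300 °C, both with a 350 V grid, and leaves at 350 °C with 50 V. Adjust height and temperature until triplicates of a known positive consistently exceed a signal-to-noise ratio of 3.

Run empty cones at each setting and after strong positives. Paper can cost sensitivity, so confirm important negatives by LC-MS/MS.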